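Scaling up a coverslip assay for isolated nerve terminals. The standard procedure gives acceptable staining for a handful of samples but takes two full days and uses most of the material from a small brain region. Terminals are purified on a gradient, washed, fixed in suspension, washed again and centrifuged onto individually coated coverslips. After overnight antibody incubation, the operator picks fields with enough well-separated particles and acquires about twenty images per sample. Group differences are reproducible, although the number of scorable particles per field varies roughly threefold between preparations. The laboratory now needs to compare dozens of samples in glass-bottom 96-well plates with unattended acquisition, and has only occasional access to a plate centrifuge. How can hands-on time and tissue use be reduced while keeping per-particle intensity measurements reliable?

The most useful change is to let small, measured amounts of terminals attach directly to the plate and stain them in place. This removes the repeated pelleting that consumes tissue and time and creates aggregates. If your fixative is formaldehyde, replace it too, since it clumps suspended terminals and may explain some of the variation in scorable particles.

Fix promptly in cold PBS with 2 to 2.5 mM ethylene glycol bis(succinimidyl succinate), or EGS, for 10 minutes, using a fresh stock in dry DMSO and avoiding Tris. Unlike formaldehyde, it can be fully quenched, using 50 mM glycine for 30 minutes at 4°C. Check dispersion against unfixed material and validate your antibodies.

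Coat the wells with 0.1 mg/ml poly-D-lysine and rinse thoroughly. Add 50 µl of sample and allow about an hour at 4°C for the negatively charged terminals to attach. If EGS impairs staining, attach them unfixed, then add an equal volume of 4% PFA for 15 minutes. Dilute out sucrose and wash out gradient medium beforehand, since they slow settling. Passive attachment captures less material than centrifugation, but imaging needs only a few thousand particles. Spinning is better for very scarce samples, provided every plate in the comparison can be spun.

Establish the loading with a twofold series, starting at roughly 0.1 to 5 µg protein per well. Thereafter, plate each sample at two densities threefold apart, in duplicate, and analyze wells within a preset density range. This absorbs the variation between preparations and replaces manual field selection.

Crude P2 can often replace the gradient if analysis is restricted to particles positive for synaptophysin or another terminal marker. Keep a miniature gradient if debris contributes appreciable target signal. Retain the overnight incubation, which costs no labor, and wash with a multichannel pipette, never letting wells dry.

Acquire 16 to 25 preset fields per well with hardware autofocus and fixed exposures. Segment on the terminal marker, reject clusters by size and shape, and measure the target after flat-field and local background correction. Randomize groups across wells, include a pooled reference on each plate, and treat the animal as the replicate.

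Before scaling up, run about six split samples spanning a known group difference through both procedures. Adopt the plate method if the difference is preserved and intensity is independent of loading. Intensity that rises with density usually means unresolved neighbors and calls for lighter plating. Aggregates survive dilution and form even without fixation, so also mix separately dyed aliquots before processing and check that double positives are rare.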